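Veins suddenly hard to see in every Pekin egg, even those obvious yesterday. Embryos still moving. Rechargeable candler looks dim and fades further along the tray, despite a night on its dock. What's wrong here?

Your candler is most likely running out of power, either because it isn't charging on the dock or because its battery no longer holds a charge. Fine veins are among the first things to disappear in weak light. With the embryos moving and every egg changing at once, there is no reason to suspect the eggs or adjust the incubator.

To confirm it, take an egg that was obvious yesterday into a dark room and hold a bright LED torch against the blunt end, sealing the gap with your fingers. If the veins reappear, work through these causes.

1. The dock may not be charging it, which is likeliest if the candler was fine yesterday. Check that the socket stays live overnight, the candler seats firmly and the charging indicator comes on. Unplug the dock, clean the contacts with isopropyl alcohol, and try another cable or an adapter of the same rating.
2. The battery may be worn out. If it shows a full charge but fades within minutes, replace it with the specified type, or replace the candler if it is sealed. Stop using and charging it if it is swollen, leaking or unusually hot.
3. The lamp or its electronics may be overheating or failing. Suspect this if it still fades with a known good, charged battery, in which case replacement is usually easier than repair. Wipe the lens too, since dirt costs brightness, although it wouldn't explain the fading.

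Meanwhile, the torch will do the job well through pale Pekin shells, especially with a collar of black foam or card. Keep each look brief, and recheck any eggs you marked clear or dead under the weak light before discarding them. If you regularly candle whole trays, a mains powered model is the better replacement.

In the second half of the 28 day incubation, the duckling gradually hides its veins even in good light, so look just below the air cell.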